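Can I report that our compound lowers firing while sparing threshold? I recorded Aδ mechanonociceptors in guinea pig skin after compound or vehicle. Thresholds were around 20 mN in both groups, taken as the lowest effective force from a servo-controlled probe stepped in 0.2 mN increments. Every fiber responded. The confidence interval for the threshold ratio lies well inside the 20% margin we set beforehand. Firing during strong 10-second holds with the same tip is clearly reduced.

Yes, that reading is justified, and you can write it up with the data you have.

This claim runs into trouble when thresholds come from von Frey filaments. Adjacent filaments often differ by a factor of 1.5 to 2.5, so a substantial rise can leave the median untouched. In that situation, you would measure force at the first spike during a continuous, feedback-controlled ramp before claiming selectivity.

Your probe advanced by 0.2 mN at thresholds near 20 mN, which is a resolution of about 1%. A shift at your margin would be about 4 mN, or twenty increments, and could not disappear through rounding. The servo also avoids the variability of hand application. Repeating the experiment with ramps would fix nothing here.

Proceed with the ordinary analysis.

1. Describe the tip, increment, loading profile, interval between stimuli and response criterion. State the resolution clearly so that readers can judge the threshold result.
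2. Plot the individual thresholds for both groups, give the numbers of fibers and animals, and mention that all fibers responded.
3. Report the threshold ratio and its confidence interval beside your prespecified margin. This interval is what supports preservation, which a nonsignificant p value alone would not do.
4. Report the reduction in spikes during the holds with its own interval. Both comparisons should account for fibers coming from the same animal, and the firing analysis should account for repeated holds on a fiber.
5. If you tested several holding forces, show firing against force and compare slopes. A shallower slope would support the further description of reduced gain.

A suitable sentence would be: "The compound reduced suprathreshold firing in Aδ mechanonociceptors, while mechanical threshold was preserved within our prespecified 20% margin." Keep the conclusion to the fiber class, concentration and stimulus conditions you tested.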